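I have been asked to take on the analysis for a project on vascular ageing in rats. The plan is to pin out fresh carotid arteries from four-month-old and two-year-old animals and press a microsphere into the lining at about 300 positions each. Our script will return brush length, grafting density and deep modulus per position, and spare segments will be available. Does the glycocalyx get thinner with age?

My worry with a simple average is what happens in mouse aorta. There, patches depleted of glycocalyx still return a length, a short one, along with a deep modulus around five times that of covered patches. The more of them an average includes, the thinner the coat looks, even when the surviving coat is unchanged. Rat carotid may do the same, and looking costs me one figure.

I'll plot log deep modulus against log length for each artery. If I see two clouds, I'll give a spare segment 5 U/ml hyaluronidase for 2 h. I want to see curves move into the short, stiff cloud while both centers stay about where they were. Anything else means staining for glycocalyx before I call those sites depleted.

If the digestion behaves, I'll try a two-component Gaussian mixture on the two logged values and put each curve in its likelier component.

So I will pool if there is just one long, soft cloud. With two validated clouds, I'll compare ages on covered fraction, and separately on length and density from covered positions.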